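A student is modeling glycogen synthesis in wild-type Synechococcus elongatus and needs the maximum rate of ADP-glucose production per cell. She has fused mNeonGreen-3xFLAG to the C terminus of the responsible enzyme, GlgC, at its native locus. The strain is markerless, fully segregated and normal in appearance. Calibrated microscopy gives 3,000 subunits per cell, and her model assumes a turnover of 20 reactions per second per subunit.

Question 1. Most people would multiply 3,000 by 20. Why is that probably too low?

Answer. This tag tends to roughly halve protein abundance in this organism, so wild type probably has more enzyme.

Question 2. What capacity should she use?

Answer. She should first divide by the tagged-to-wild-type ratio, provisionally 0.5. Then (3,000 / 0.5) × 20 gives 120,000 reactions per second per cell.

Question 3. What if her conclusion hinges on that doubling?

Answer. Evidence for it is sparse, so she should measure the ratio by mass spectrometry of shared GlgC peptides in matched cultures of both strains.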